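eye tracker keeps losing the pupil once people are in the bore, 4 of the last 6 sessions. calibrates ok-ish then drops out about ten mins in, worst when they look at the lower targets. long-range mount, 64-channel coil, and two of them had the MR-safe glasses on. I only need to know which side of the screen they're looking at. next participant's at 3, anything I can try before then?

My best bet is that the eyelid is covering the pupil. Lids drop with downward gaze and droop further as people get drowsy, which fits both the lower targets and the delay. Next likeliest is the head settling into the padding until the coil edge clips the eye. Glasses can add glare or block the view, but can't explain all four sessions.

Before 3, put a colleague in the coil and watch the camera image as they look at the lower targets. If the lid covers the pupil, move the targets to the middle or upper screen and try centroid rather than ellipse fitting, or the reverse. If the coil intrudes or casts a shadow, adjust the mirror and illuminator, pad the head firmly, or try the other eye. For glare, tilt the glasses slightly or use contacts if the participant has them.

Let the participant settle for a few minutes, then set focus and thresholds with the task's actual screen brightness. Ask them to remove any mascara, and chat and recheck between runs.

Since you only need left versus right, a three-point horizontal calibration should do, if your system offers it. As a fallback, record the eye video with a sync marker and score the side by hand, starting each run with a look left and right for reference.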